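The carbon monoxide assay is meant to measure how much cytochrome P450 enzyme a sample contains. Only chemically reduced enzyme binds the gas, however, and the steroid-making enzyme CYP11B1 is only partly reduced by the usual reagent. Its concentration therefore reads low.

Early visits to a reward port are meant to measure impulsivity in rats waiting for a cue. Yet a rat more often starts to leave its post and then turns back. Because only finished trips count, most premature movements go unrecorded.

Both methods undercount because their subject must take a further step to be seen.

**Worked case**

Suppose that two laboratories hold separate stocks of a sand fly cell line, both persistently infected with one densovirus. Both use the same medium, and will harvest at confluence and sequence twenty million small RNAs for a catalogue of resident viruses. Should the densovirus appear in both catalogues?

Here too, detection involves a step beyond being present, and whatever misses that step drops out. The virus corresponds to the enzyme or the impulse, and processing by host silencing pathways to reduction or the finished trip. Either catalogue could wrongly omit it.

In mosquito cells, one infected stock can yield abundant densoviral small RNAs while another of the same line yields essentially none, probably because they process the virus differently. For sand flies this is a suspicion, but agreement cannot be assumed.

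Each laboratory should enter an empty profile as "undetermined" and test its own stock. Run RT-PCR on random-primed cDNA from total RNA, with two viral amplicons and a host ribosomal protein control. A confirmed positive belongs in the catalogue whatever the library shows.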